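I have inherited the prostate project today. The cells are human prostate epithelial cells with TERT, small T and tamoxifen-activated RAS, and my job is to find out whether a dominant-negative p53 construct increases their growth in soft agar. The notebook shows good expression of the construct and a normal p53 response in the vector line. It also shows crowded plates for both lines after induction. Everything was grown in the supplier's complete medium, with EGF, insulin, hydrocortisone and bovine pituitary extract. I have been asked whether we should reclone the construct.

Recloning would not explain why my vector cells grow so well. If they already form colonies freely, even perfect p53 inhibition has little to add. I know that mammary cells with these same alterations can grow in agar despite intact p53 when EGF, insulin and hydrocortisone are never interrupted. Perhaps well-fed cells escape the stress that would bring p53 into play.

That knowledge comes from one mammary system using knockdown. I cannot assume it transfers to prostate cells or this construct, so I need a small pilot.

1. I will compare vector, dominant-negative and p53 shRNA lines, using the last as a reference. Each gets continuous or delayed supplements, with and without inducer.
2. I will grow the stocks uninduced in complete medium, then wash them in unsupplemented medium.
3. For the delayed wells, I will make the 0.6% base, 0.35% top agar and overlay without EGF, insulin or hydrocortisone. All three must go, since the responsible one is unknown. Pituitary extract goes too, as it supplies growth factors. Induced wells get inducer in every layer from day 0.
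4. I will leave the supplements out through days 1 and 2, and bring back complete medium on day 3, maintaining inducer where assigned.
5. I will match all volumes, because the cells initially see roughly the feed concentration multiplied by feed volume over total well volume.
6. I will refeed every two to three days and count near day 21.
7. Meanwhile, I will check RAS activation and survival in adherent cells given the same deprivation.

I want a nearly bare vector plate beside a well-populated shRNA plate. If both are crowded, I will withdraw for longer. If both are bare, I will check viability and withdraw for less time. Only once they separate can this assay judge the construct. I will record any effect as colony formation following temporary deprivation, since I may be measuring stress tolerance too.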